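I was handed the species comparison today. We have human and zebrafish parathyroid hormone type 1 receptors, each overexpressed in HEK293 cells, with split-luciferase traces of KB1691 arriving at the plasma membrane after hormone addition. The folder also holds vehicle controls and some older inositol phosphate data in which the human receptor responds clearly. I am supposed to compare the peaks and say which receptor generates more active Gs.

Those inositol phosphates suggest Gq/11 coupling, and KB1691 reports Gq/11 activity too. A taller peak therefore needn't mean more Gs, even after I subtract vehicle. I don't know the share for either receptor, so I'll measure both.

I'll give half of each suspension 1 µM YM-254890 to block Gq/11, and half matched DMSO, for 30 minutes at 37°C. The drug stays in while I read. After dividing each well by its baseline, I'll subtract the corresponding vehicle trace and compare species using the response that survives inhibition.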